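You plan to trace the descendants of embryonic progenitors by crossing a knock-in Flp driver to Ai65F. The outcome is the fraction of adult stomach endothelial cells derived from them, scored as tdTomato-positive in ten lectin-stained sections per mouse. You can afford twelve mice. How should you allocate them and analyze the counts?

Model answer: The estimate equates "switched off" with zero. Suppressed activity often persists and gets counted as the thing being measured. Likewise, people told to stop aiming in reaching experiments probably still aim a little, inflating estimates of unconscious learning. Here, any output from the unswitched reporter would be counted as ancestry, and replication would only make the overestimate more precise.

Ai65F can reproducibly label gut, bladder and tracheal vessels without Flp, by an unknown route, so red endothelium is probably background. Use six mice with the driver and six with the reporter alone, matching copy number, staining and exposure. Compare stomachs with the mouse as the unit, and infer ancestry only from Flp-dependent labeling. Measure labeling efficiency in the progenitors too, since a cross that is efficient in one tissue can miss most expressing cells in another.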